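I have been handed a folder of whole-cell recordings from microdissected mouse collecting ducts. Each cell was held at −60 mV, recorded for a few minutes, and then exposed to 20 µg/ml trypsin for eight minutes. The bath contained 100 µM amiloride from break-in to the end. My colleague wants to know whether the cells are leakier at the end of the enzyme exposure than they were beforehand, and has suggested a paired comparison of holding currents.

Does the timing need special treatment? It would if I were measuring ENaC activation, because that current runs up in collecting ducts and its trypsin response fades after a few minutes. I would then need a fixed early reading with mock subtraction. But amiloride never left this bath, so ENaC stayed blocked and neither process contributes appreciably. The question concerns the remaining leak at the end. I will average the holding current just before trypsin and at eight minutes, then report the mean paired difference with its confidence interval, as suggested.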